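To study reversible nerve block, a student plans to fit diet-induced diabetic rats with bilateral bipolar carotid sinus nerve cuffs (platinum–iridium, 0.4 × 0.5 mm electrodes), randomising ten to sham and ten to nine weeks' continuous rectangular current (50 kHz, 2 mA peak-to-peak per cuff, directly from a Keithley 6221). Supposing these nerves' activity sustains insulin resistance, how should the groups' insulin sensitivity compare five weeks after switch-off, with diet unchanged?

If carotid sinus nerve activity sustains insulin resistance, blocking conduction should improve insulin sensitivity while the current flows. What follows depends on whether nine weeks of current leaves the nerves intact, since a lesion would make the benefit persist.

A 2 mA peak-to-peak wave at 50 kHz delivers 1 mA for 10 µs, or 10 nC per phase. Over 0.002 cm², that is 5 µC/cm², roughly a tenth or less of platinum–iridium's reversible charge limit. Assuming an impedance around 1 kΩ, dissipation is roughly a milliwatt, which should cause only modest warming in perfused tissue. With the output balanced around zero, destruction of both nerves is therefore unlikely, and a returning ventilatory response to hypoxia would confirm their recovery.

Conduction should resume well within five weeks, and the unchanged diet will keep driving the carotid bodies, leaving enough time for the metabolic benefit to fade. The treated rats should therefore be insulin resistant again, with sensitivity about the same as in the shams.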